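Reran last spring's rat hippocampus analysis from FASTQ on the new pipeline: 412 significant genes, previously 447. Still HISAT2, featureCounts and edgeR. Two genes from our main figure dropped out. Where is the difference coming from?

Most likely, small changes in counts or filtering have nudged borderline genes across your FDR cutoff. The totals alone can't identify the step, so run the old count table through the new edgeR stage. Recovering the original 447 points upstream, while anything else implicates the statistics.

If the counts changed, first compare genome and annotation releases, since rat gene models differ considerably between them. Next check trimming and featureCounts settings. From version 2.0.2, counting fragments requires --countReadPairs as well as -p, so roughly doubled paired-end counts are a giveaway. Then see whether the pipeline splits FASTQs. By default, HISAT2 learns junctions separately in each chunk, which can make some multimapped reads look unique and get counted. To check, align one sample whole and split, and look for slightly more unique reads and fewer secondary alignments in the split run, even if overall alignment barely moves. If so, align whole samples.

If the statistics changed, match the expression filter, normalisation, design and test, and check the edgeR version, as version 4 revised the quasi-likelihood method. Failing that, restore the old versions and swap one stage at a time.

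For your two genes, compare counts, fold changes and FDR between runs. Moving from 0.04 to 0.06 with a steady fold change means much the same evidence, which you should report as borderline. A large count change calls for inspecting the gene model and multimapping reads in IGV before relying on that figure.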